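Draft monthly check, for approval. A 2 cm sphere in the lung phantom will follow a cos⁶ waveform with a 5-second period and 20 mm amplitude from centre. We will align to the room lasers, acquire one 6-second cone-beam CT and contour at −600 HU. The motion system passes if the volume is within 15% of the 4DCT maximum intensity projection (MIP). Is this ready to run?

Comments. One might fear that the scan will miss part of a breath, but six seconds covers your entire 5-second cycle.

The weakness is that the test needs brief events to register as clearly as prolonged ones. Reconstruction gives each position weight according to the views that contain it, and a handful of views leaves only a dim, misshapen trace.

Here the prolonged state is exhale, and the brief event is the trip to inhale and back. The contour will contain little beyond the sphere at exhale, so a healthy motion system will fail every month.

A slightly wider tolerance won't help, because the envelope collapses abruptly. For this sphere, agreement with the MIP holds up to 10 mm amplitude. From 15 mm, the volume stays near 1.2 times the static sphere, or 40% of the MIP and less. At your setting, expect about 5 cc, a third of the MIP. Revise the draft as follows before running it.

1. Check that the reference MIP approaches the calculated swept volume of 16.8 cc.
2. Use a 60-second scan for the 20 mm test, expecting agreement within about 1 cc.
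3. If the check must use the fast mode, lower the amplitude to 10 mm or less, leave metal artifact reduction off and acquire a matching MIP.
4. Register on the stationary body, and remove artifacts in the same lung window each month.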